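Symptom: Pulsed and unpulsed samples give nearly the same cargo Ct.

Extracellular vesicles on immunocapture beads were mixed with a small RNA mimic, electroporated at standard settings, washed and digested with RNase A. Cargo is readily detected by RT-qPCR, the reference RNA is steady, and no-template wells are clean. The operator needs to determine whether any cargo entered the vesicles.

Likely cause: Mimic adsorbed to the beads survives cleanup and dominates both readings. Additional RNase achieves little, while additional washes remove vesicles.

Remedy: Pretreat the beads before cargo addition. Suspend them in half the final electroporation volume with poly(A) carrier RNA at 25 µg/mL for 5 minutes at room temperature. Keep the carrier present, make up the volume, and add mimic to 10 ng/µL. Then test 3 kV/cm alongside 0 and 1 kV/cm, as the usual field may load less. Multiply field by cuvette gap to obtain voltage, use short pulses, and check for arcing with buffer. Rest samples in 5 mM EDTA on ice for 45 minutes before one wash and RNase digestion.

Verification: The unpulsed signal should drop, and enrichment between equally blocked samples should rise with field. Confirm encapsulation by loss of signal in detergent plus nuclease.

Limits: These conditions have been established in only one system. Validate any assay that uses poly(A) tailing, and leave carrier out of free-vesicle preparations.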